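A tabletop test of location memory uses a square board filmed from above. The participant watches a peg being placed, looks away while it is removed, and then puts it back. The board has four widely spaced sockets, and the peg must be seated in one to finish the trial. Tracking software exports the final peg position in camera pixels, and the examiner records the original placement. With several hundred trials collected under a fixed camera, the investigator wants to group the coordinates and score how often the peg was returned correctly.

Fit four clusters to the coordinates, starting one center at each socket. The apparatus supplies this number, because every completed response must occupy one of four places.

A preset count is a problem when people can respond anywhere and the aim is to discover the regions that attract their memories. A few prototypes may then conceal additional or elongated regions, and the whole density should be estimated by passing reproductions from person to person. Here the peg cannot settle between sockets or drift along an edge. Scatter within a cluster comes from tracking error and play in the socket, so ordinary clustering is appropriate.

1. Read the approximate pixel position of each socket from a video frame, and use these as the starting centers.
2. Assign every response to the nearest center by Euclidean distance.
3. Replace each center with the mean of its assigned coordinates. Repeat assignment and averaging until no labels change. This is k-means clustering with k = 4.
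4. Plot the groups over the frame. Review the video for any point far from its center, since the software may have tracked a hand or the board may have been bumped.
5. Label each cluster with its socket, and construct a four-by-four table of original against chosen sockets.
6. Calculate each participant's accuracy as correct returns divided by completed trials. If the sockets were used equally often as targets, guessing gives an expected accuracy of one quarter.
7. Report mean accuracy with a confidence interval obtained by resampling participants, and state the viewing time and delay.

The off-diagonal entries of the table show which sockets were confused. The fitted centers simply locate the sockets in the camera image, which is all that scoring requires.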